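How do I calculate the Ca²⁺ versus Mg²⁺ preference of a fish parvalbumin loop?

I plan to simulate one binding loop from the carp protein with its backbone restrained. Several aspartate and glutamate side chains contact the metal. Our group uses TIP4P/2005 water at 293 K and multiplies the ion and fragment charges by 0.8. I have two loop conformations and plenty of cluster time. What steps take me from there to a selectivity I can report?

Start with acetate, because simply subtracting two loop affinities leaves any unequal errors in your answer, however long you sample. For acetate in SPC/E water at 310 K with one parameter set, 0.8 handles Mg²⁺ acceptably but binds Ca²⁺ too weakly, giving Mg²⁺ a spurious edge of about 3 kJ/mol. With your water and protein, that is a risk to test.

1. Run each metal with acetate in your own water model and at your own temperature, for about 3 μs per condition. Well-tempered metadynamics on the distance to the carboxyl carbon and the metal's water coordination works. Set the coordination switching radius to 0.275 nm for Mg²⁺ and 0.310 nm for Ca²⁺.

2. Treat metal–carbon distances under 0.4 nm as bound, and apply standard-volume and ionic-strength corrections.

3. Check each affinity, and the gap between them, against measured values. Do this with solvent-shared pairs included and excluded. If that changes the verdict, count whatever the experiment detects before touching the charges.

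4. Retune only a metal that still disagrees. For weak Ca²⁺ binding, 0.85 is the first thing to try, with a radius of 0.3067 nm. Repeat the comparison, and make sure distances to bound carboxyl oxygens stay around 0.21 nm for Mg²⁺ and 0.23 nm for Ca²⁺.

5. Scale the loop's charges by the factor chosen for each metal and keep each box neutral. Different factors mean the loop carries different charges in the two calculations.

6. Compute ΔΔG = ΔG°(Ca²⁺) − ΔG°(Mg²⁺), where a negative value favors calcium. Repeat with your second conformation, since the restrained structure can affect selectivity.

It isn't established that 0.85 improves accuracy in proteins. So publish the loop's ΔΔG next to the acetate value, and give both the original and retuned results if the choice changes your conclusion.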